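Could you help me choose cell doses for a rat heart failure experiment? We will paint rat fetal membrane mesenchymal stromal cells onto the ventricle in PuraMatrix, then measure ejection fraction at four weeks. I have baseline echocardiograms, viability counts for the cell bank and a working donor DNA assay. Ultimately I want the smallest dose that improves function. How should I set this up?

Most people would first neutralize the peptide, then vary cell number. However, NaOH produces clumps and extra cell death, while sonicating those clumps rescues viability but gives a coat that disappears within an hour, despite adhering to glass. Your nominal doses would mean little.

Instead, combine unneutralized peptide in 10% sucrose equally with cells in Hanks' balanced salt solution at surgery, reaching 0.8–1.0% peptide. The pH of 4–5 is tolerated for an hour. Supporting evidence is modest, so confirm one-hour viability and closed-chest retention at each dose before comparing function.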